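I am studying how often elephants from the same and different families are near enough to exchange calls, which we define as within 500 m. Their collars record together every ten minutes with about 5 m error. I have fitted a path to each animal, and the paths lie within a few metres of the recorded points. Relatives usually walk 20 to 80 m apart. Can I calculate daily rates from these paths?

Yes. Separately fitted paths can erase companions' contacts when they shift positions by an amount comparable to the contact distance. Your shifts are about a hundredth of that distance, so relatives walking together stay comfortably inside it, and only borderline cases could change.

Predict all elephants on a common one-minute grid and mark each ten-minute interval in which a pair comes within 500 m. Divide the marked intervals by the days both collars were working, and use those rates as planned.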